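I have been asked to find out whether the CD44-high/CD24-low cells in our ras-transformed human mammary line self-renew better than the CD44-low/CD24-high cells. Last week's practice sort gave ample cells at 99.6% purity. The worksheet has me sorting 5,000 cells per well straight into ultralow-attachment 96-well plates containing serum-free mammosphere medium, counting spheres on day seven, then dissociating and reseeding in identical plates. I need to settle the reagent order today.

I should order the mammosphere medium and follow the worksheet. I would worry if I were expanding these fractions on adherent plastic, where that medium can yield epithelial CD24-high cells from the stem-like fraction and lose the other fraction altogether. That job would call for supplemented medium with 10% serum. My plates prevent attachment, however, and growth in suspension is exactly what I am measuring. Since labs do not all get the same results, I will check both fractions through both rounds, counting true spheres separately from tiny aggregates.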